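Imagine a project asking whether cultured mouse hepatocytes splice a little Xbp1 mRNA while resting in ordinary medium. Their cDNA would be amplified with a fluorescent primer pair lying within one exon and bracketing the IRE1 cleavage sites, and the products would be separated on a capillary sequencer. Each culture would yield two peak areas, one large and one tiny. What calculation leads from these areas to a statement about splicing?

Start with what can contribute to the tiny peak. Its area Y is the sum of S, the product of spliced RNA, and G, anything else the assay puts at that position:

Y = S + G

Reading Y as splicing assumes that G is zero. For Arabidopsis bZIP60 that assumption is false, since genomic DNA and IRE1 double mutants both give a faint spliced-size peak. This is not established for Xbp1, but G is cheap to measure, so measure it. It hardly matters when S is large, but it may be the entire signal in resting cells.

To isolate G, we need a template for which S is zero. IRE1 splices RNA, so fresh genomic DNA qualifies. Because G might depend on template amount and reaction conditions, match the DNA to the samples' unspliced template input, and put replicates through the same PCR and capillary run.

Contaminated reagents would also add to Y. Include a no-template reaction, and clean up and repeat if it shows the peak.

With a clean blank and stable genomic DNA replicates of mean g, the estimate follows:

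S = Y − g

This treats the background from genomic DNA as equal to that from cDNA. If you have cDNA from IRE1-deficient cells, include it, and it should come out at about zero.

A positive difference is not yet a detection, because background scatters around its mean. If the replicates have standard deviation s, a reasonable threshold is:

T = g + 3s

Since T already contains g, compare it with the uncorrected Y.

Finally, converting S to a percentage requires the large unspliced area, which you should expect to saturate. Make that conversion only if template dilutions show both peaks to be linear.

For each hepatocyte culture, then, report splicing of size Y − g when Y exceeds T. Otherwise, report "not detected above background."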